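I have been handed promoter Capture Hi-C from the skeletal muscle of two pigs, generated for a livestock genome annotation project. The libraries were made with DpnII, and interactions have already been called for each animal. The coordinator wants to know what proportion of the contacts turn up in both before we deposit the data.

These counts arise from sparsely sampled ligation products, so one loop may peak on different fragments in each pig. Exact overlap will understate sharing and depend on the caller: below 10% for ChiCMaxima, around half for GOTHiC, whose loops need not be better.

I'll measure nearest-call distances between animals, bait by bait, and choose a matching tolerance from them, trying 20 kb first. Evidence across labs is mixed, so I'll check how much agreement actually rises and report both proportions with denominators. At that resolution, I cannot annotate individual enhancers.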